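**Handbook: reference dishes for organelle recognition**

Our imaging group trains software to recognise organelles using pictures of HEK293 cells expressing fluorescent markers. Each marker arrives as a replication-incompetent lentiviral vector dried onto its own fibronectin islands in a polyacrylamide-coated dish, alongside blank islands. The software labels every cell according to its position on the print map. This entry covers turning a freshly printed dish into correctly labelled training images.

A hastily prepared training set can label mitochondria as Golgi because cells express a neighbouring island's marker. Routine washes at seeding can make this more likely.

1. Hold the dish on ice and use it on printing day, because freezing weakens transduction.
2. Skip any preliminary rinse. The dried vector mostly remains in place, and washing may redistribute it.
3. Gently pipette in cells in complete medium to about 40% confluence, then allow 30 undisturbed minutes at room temperature so that they attach.
4. Carry the dish steadily to the incubator (37 °C, 5% CO₂) with its original medium. Floating cells cannot colonise the gel, and washing them off may shift vector-bearing cells between islands.
5. Photograph after two to three days, since fragile mounds develop by day four.
6. Divide the fluorescent cell count on blanks by their total cell count to estimate contamination.

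Steps 2 and 4 matter most, although their support is thin and the mechanism is untested. Compare washed and unwashed dishes whenever you change cells, buffer or substrate.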